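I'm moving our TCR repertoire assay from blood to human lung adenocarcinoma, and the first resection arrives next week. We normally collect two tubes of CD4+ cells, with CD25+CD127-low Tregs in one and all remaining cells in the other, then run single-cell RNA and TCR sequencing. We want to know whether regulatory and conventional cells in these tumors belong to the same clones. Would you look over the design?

Add a third tube for CD25+CD127+ cells, leaving only CD25-negative cells in your conventional tube. If yields are poor, index-sort all CD4+ cells and separate the groups afterward.

The reason comes from breast tumors, where double-positive cells can carry an activated Treg program and many of the same clones as Tregs. If that holds in lung, two tubes could show substantial overlap even where conventional cells share nothing with Tregs.

The breast evidence is slim, so test the idea in every specimen. Ask whether the third tube resembles Tregs in FOXP3, CTLA4, CCR8 and LAYN, with less IL7R than conventional cells. If it lacks that program and expresses abundant CD40LG, TCF7 and ANXA1, read it as conventional. Also inspect your Treg tube for FOXP3-poor cells rich in CXCL13, PDCD1 and IFNG.

Then calculate Morisita–Horn similarity for each pair of tubes within each patient, list clones spanning all three, and total the Treg frequencies shared with each other tube. Measure purity too, since 1–3% contamination can explain very uneven sharing.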